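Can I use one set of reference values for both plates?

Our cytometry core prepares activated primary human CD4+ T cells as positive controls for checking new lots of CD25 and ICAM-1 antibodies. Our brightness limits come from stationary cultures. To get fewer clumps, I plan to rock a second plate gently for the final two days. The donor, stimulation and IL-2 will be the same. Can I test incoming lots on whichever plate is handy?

Treat them as different reference materials until you have compared them. Rocking for that long can leave already activated CD4+ cells with less surface CD25 and ICAM-1, even in IL-2. A perfectly good antibody lot could then fail your brightness limits because the cells carry less antigen.

Split one activated batch into identical plates with matching volumes and densities, and rock only one. Using your current, accepted antibody lots and fixed cytometer settings, stain at the split and two days later. Record median fluorescence for the entire live singlet population, because percent positive can stay high while brightness slips. Check clumping and viability too.

Repeat with several donors and work out log2(rocked/stationary intensity) for each marker. Expect negative numbers, although support for this is limited and experience differs between laboratories, which is why your own comparison matters. A drop would not prove that losing the clumps caused it, since motion changed too.

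If you adopt rocking, set new limits for that preparation, and always compare old and new lots on aliquots of the same culture.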